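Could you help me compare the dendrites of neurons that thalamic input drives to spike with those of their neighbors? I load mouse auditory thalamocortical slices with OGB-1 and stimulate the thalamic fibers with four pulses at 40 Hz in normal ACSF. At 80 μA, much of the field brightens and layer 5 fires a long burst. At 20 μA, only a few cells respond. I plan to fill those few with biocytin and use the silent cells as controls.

Fix the classification before filling anything. Those bursts, called UP states, often need less current than direct spiking, so your 20 μA controls could include direct targets. Evidence for this ordering is limited, so check it with an intensity series.

Find a current that reliably evokes UP states in normal ACSF but none in high-divalent ACSF (4 mM CaCl₂, 4.2 mM MgCl₂, no phosphate or sulfate). Confirm that the early field potential is preserved, then select cells in that solution. Check spike latency and jitter while filling both groups, since high divalents can hide some targets.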